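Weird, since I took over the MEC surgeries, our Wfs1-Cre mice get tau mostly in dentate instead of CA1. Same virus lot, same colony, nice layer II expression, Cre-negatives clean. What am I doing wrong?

My best bet is that you're injecting slightly deeper than your predecessor. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 sends tau mainly to CA1, whereas −3.7 shifts it toward dentate. Ventral Wfs1 cells may include dentate-projecting stellate cells, though that explanation is unproven. Either way, layer II would look nice and your Cre-negatives would stay clean. Compare head leveling, pipette angle, landmarks and especially whether depth is zeroed at skull or dura.

A higher local dose is the other candidate, since enough vector can reveal weak Cre activity in reelin-positive stellate cells. Ask whether your predecessor diluted the stock, and compare actual volume and rate.

To tell these apart, stain sagittal sections from your mice and your predecessor's for human tau, Wfs1 and reelin. A ventrally shifted site suggests depth, while tau in and between islands at the same site suggests dose. A band in the middle third of the dentate molecular layer indicates MEC, whereas the outer third means you're hitting lateral entorhinal cortex. Don't pool dorsal and ventral placements.

Before the next cohort, check your coordinates with dye, ideally with your predecessor watching. Then pilot a Cre-dependent reporter at your current depth and 0.4 mm shallower, looking for axons in CA1 stratum lacunosum with little in dentate. If depth doesn't fix it, pilot the original dose and a threefold dilution at about 50 nL/min, waiting ten minutes before withdrawal. If it persists, each inject one hemisphere of the same mice.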